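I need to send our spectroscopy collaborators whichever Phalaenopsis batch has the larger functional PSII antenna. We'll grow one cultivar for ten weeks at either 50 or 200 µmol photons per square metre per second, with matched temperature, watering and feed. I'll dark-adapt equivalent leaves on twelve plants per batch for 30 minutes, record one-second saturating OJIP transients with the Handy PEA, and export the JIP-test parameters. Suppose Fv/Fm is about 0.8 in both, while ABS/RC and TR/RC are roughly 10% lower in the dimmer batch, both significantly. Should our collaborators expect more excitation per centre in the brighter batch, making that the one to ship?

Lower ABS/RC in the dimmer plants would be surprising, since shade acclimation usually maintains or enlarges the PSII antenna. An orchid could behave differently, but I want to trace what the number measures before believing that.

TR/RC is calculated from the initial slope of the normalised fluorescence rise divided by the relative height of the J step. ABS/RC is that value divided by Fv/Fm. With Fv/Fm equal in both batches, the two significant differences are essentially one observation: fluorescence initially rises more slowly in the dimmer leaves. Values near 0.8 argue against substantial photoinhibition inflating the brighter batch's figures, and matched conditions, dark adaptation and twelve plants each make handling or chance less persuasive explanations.

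Must a slower start mean less trapping? Only if, among other things, the units share excitation equally in both batches. The JIP-test assumes no sharing, yet energy passed from closed centres to open ones is trapped instead of fluorescing. That identifies a doubtful assumption without telling me how badly it fails. Limited experimental evidence suggests that low-light orchids can have a more sigmoidal rise, and that allowing for it can reverse the ranking.

The working recipe for checking this uses fluorescence at 50, 100 and 300 µs, FJ at 2 ms, and Fm. Calculate W = (F100 − F50)/(FJ − F50), WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5) and VJ = (FJ − F50)/(Fm − F50). Each trace's fluxes are then multiplied by 1 + C, where C = (WE − W)/[VJ × W × (1 − WE)].

I would hold the shipment for that recalculation on all 24 plants and choose by corrected ABS/RC. The collaborators should see both sets of values, since any reversal or tie depends on the connectivity model.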